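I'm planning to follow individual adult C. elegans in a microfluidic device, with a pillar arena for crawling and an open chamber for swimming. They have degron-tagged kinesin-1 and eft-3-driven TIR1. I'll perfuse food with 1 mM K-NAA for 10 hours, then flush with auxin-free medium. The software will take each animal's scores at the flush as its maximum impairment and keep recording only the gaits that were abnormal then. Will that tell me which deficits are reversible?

It could miss the largest deficit. Flushing clears auxin from the device, but it does not replace the motor that has been destroyed. On plates, adults of this line crawl slowly and swim apparently normally after 10 hours. A day later they crawl normally and swim very poorly. Your software would discard swimming before it failed. Exposure in a chip can differ from exposure on agar, so measure the timing in your device.

1. Turn off the rule that drops normal gaits, and treat the flush as one time point among several.

2. Keep the pulse short. Ten hours is a reasonable start, because on plates it lets crawling recover fully, whereas 24 hours leaves minimal protein recovery. A much shorter pulse may end before a defect appears.

3. Load age-matched untreated worms of the same strain and pulsed TIR1-only worms into separate channels. Wild type is no substitute, since your line swims slightly worse even without auxin.

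4. Record both gaits at the flush and 24 and 48 hours later. Harvest identically treated worms from parallel devices for a kinesin-1 blot each time.

5. If the controls deteriorate, first address ageing, leaky degradation, auxin toxicity or conditions in the chip.

6. If a gait worsens only in pulsed degron animals, map onsets with continuous auxin at the same life stage. Cover 1–24 hours and stagger the starts so that all groups are assayed within about an hour. Do not assume that gaits recover in the order they fail.

Late failure may come from the protein staying low too long or from lasting damage, and tracking alone cannot separate these. Call a gait's defect reversible when it returns to control levels, even if the band is still faint. Suspect damage if it persists after the protein returns. If gait and protein both stay low, report continued partial depletion and repeat with a shorter pulse or lower dose.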